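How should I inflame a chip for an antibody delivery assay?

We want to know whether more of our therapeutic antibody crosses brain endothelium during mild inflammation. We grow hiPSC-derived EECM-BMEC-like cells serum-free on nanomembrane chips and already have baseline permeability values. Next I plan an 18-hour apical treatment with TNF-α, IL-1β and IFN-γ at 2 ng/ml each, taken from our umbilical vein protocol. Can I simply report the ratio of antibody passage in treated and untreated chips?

Best answer: Lower the dose first, or that ratio may describe antibody passing through bare membrane. In this system, about 10 pg/ml of each cytokine activates the cells overnight, 25 pg/ml disrupts most barriers, and 50 to 100 pg/ml causes cell loss. Your plan is 200 times the likely useful dose.

Try 0, 1, 10, 25, 50 and 100 pg/ml for your 18 hours. Before adding antibody, scan each entire live membrane by phase contrast, noting whether any gaps exceed one cell in size.

Since a continuous layer can still leak, also measure lucifer yellow passage for an hour. Calculate Ps = Ct·V/(Ci·t·A) from the collected concentration, collected volume, input concentration, time and area, respectively. Then use 1/Pe = 1/Ps − 1/Pm, with Pm from coated, cell-free chips. In units of 10⁻³ cm/min, controls should be near 0.4, up to 0.6 is tight, and above 1.5 is disrupted.

Run the antibody at a dose that raises ICAM-1 over same-day controls while preserving coverage and nuclear counts, probably 10 pg/ml. Report any chips too damaged to assay. These doses rest on one line and platform, so let your pilot decide.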